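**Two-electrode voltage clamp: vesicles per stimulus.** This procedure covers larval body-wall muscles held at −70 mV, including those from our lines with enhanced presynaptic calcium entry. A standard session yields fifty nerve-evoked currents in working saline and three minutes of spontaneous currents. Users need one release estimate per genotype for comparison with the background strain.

Most people divide evoked current by mean miniature current, but hyperexcitable terminals may release several vesicles per mini, even after TTX or calcium withdrawal silences giant events. Clamping cannot correct that.

1. Omit TTX, since the nerve must fire.
2. Decrease calcium, genotype by genotype, until roughly 80% of stimuli fail, making multiples rare.
3. Histogram about 100 successes. Their first peak estimates one quantum.
4. Divide working current by it, at the same holding potential.
5. Evidence for multivesicular minis is indirect, so verify that further calcium reduction leaves the peak unchanged.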